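Only about 0.02 daltons separates a sugar carrying potassium from its oxidised relative carrying sodium. Routine MALDI mass spectrometry merges the two, so assigning the peak to the familiar sugar hides the other compound.

Likewise, a compact or dissociating six-part protein can leave a size-exclusion column at the volume predicted for four parts, seemingly confirming a crystal structure. Both readings agree with expectation, but neither measurement could have excluded the alternative.

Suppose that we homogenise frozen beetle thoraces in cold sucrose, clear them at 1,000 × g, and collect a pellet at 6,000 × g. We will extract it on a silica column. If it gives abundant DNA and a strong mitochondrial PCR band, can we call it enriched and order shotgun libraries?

The claim would rest on one settling range, which collects every particle that sinks at a suitable rate. Our pellet is the ambiguous peak, and the band would appear with unfractionated DNA too. We might be mistaking nuclear bulk for a good mitochondrial yield.

So we cannot. In moths, considerable nuclear DNA gets through the first spin, perhaps as small or ruptured nuclei, leaving this very pellet unenriched. Suspect the same of beetles, and proceed as follows.

1. Reserve some homogenate, and clear the rest at 1,000 × g. Run all spins for 10 minutes at 4 °C.
2. Spin aliquots at 2,000, 4,000, 6,000 and 8,000 × g.
3. Spin their supernatants at 13,000 × g.
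4. By qPCR, find ΔCt, nuclear minus mitochondrial, for every pellet. Enrichment is 2^(pellet ΔCt − homogenate ΔCt).
5. Make libraries from the best final pellet with sufficient DNA.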